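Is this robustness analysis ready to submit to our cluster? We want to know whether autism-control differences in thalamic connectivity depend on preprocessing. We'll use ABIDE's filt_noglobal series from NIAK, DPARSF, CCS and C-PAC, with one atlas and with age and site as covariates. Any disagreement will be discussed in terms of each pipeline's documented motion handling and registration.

Best answer: You are holding a step constant by selecting a name in a download menu. A name can be attached to files that never received the treatment, and then the thing you thought was fixed varies along with the thing you're studying.

With "filt", this happens in ABIDE. NIAK's filtered series are the same as its unfiltered series, while the other three have been band-passed. Whether that enlarges or shrinks your group effect isn't predictable, but you could end up blaming registration for a disagreement about frequency content.

Add a short stage before submitting. Get nofilt_noglobal too, and calculate the largest absolute difference between variants for each subject and pipeline. Zero flags an option that did nothing. Check the spectra for a steep loss above 0.1 Hz, using site-specific repetition times. Then pass all four unfiltered sets through one 0.01–0.1 Hz filter and estimate the group effect again. Report how far that narrows the disagreement before discussing any documented step.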